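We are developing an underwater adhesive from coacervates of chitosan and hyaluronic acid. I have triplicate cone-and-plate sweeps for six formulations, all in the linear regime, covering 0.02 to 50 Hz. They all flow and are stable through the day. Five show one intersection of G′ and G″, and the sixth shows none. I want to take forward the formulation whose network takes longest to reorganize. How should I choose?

Choose by the slower time from a fit with two Maxwell components. This needs no intersection, so your sixth formulation stays in contention.

The tempting shortcut is to take the reciprocal of each intersection frequency. However, coacervates often have a fast mode, thought to be conformational, as well as the network mode. Above a fast-to-slow viscosity ratio of roughly 0.25, the shortcut lands closer to the fast time, however clean the intersection looks. Your slowest network could appear many times faster than it is and be discarded.

1. Convert your frequencies to rad/s with ω = 2πf.
2. For each formulation, fit the two moduli at once using G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], where i is 0 or 1. Both equations must use the same viscosities ηᵢ and times τᵢ, all nonnegative, with τ₁ the longer time. Weight by measurement error and restart from different guesses.
3. See whether fewer parameters will do, judging by residual patterns and a criterion such as AIC. Set an unresolvable τ₀ to zero, which keeps only its viscous term η₀ω, or drop to one mode if that describes the data.
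4. Resample the triplicates to estimate uncertainty. Make sure that 1/τ₁ lies within your window of about 0.13 to 310 rad/s, and collect slower oscillations if τ₁ is poorly pinned down.
5. Compare η₀ + η₁ with the low-frequency plateau of G″/ω. Tracking embedded beads should give a similar viscosity. Because your materials associate through charge, extra salt should also shorten τ₁.
6. List the formulations by τ₁, with τ₀ and η₀/η₁ beside each. If the leaders differ by less than their uncertainty, advance both.

Polysaccharides with widely varying chain lengths can have broad spectra. If two modes leave systematic residuals, that formulation may have no single reorganization time to rank.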